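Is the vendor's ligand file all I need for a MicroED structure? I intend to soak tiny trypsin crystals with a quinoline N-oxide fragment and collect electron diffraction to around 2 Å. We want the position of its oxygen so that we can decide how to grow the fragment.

Check the oxygen before trusting that file. In synchrotron structures of a bacterial IMP dehydrogenase, a quinoline N-oxide's oxygen can appear on a ring carbon, which is reason to look with electrons too. Fixed connectivity would conceal such a change.

Calculate a map omitting the ligand and pocket waters, and eliminate a flipped pose. Oxygen density touching nitrogen supports the N-oxide, while density 1.2–1.4 Å from a neighboring carbon indicates migration. If you can't tell, keep the vendor's compound and admit the uncertainty. Otherwise deposit the supported isomer, reporting both what you soaked and what you built.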